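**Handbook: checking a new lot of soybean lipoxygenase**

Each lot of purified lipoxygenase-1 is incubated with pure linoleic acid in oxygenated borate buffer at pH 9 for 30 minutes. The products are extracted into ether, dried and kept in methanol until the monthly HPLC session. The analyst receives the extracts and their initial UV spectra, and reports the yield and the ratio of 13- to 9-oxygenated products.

1. Confirm the substrate on the sample sheet, because it determines whether storage needs special care. With α-linolenic acid, some enzyme preparations make a 15,16-epoxytriene that apparently survives neutral incubation and extraction, then slowly forms two equal 9-methoxy-16-hydroxy artifacts in methanol. Linoleic acid has only two double bonds and cannot give that leukotriene A-type epoxide, so the routine procedure applies.

2. Keep the extracts in methanol at −80°C under argon in amber vials. Methanol suits ordinary hydroperoxy and hydroxy fatty acids, while cold, darkness and inert gas limit further oxidation. No aprotic aliquot is needed.

3. Measure absorbance at 234 nm to obtain the conjugated diene yield. Compare it with the initial reading to catch evaporation or decomposition.

4. Reduce and methylate a portion, then separate it on silica with isopropanol in hexane. Reduction gives stable hydroxides that can be matched to standards.

5. Report the 13- to 9-isomer ratio directly from the peak areas, since both isomers have essentially the same UV response. No correction for solvent adducts is required.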